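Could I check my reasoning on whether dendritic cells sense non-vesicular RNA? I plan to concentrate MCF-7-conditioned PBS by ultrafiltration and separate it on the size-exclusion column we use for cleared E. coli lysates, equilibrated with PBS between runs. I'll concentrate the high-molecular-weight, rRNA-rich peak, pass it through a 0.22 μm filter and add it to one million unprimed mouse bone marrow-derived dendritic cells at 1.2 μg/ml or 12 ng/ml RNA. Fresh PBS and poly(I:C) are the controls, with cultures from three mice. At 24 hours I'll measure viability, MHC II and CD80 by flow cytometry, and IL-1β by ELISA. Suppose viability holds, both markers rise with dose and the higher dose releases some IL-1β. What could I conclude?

The fraction carries whatever each step adds to it. Conditioning in PBS stresses cells, releasing proteins, DNA and vesicles that can co-elute with ribosomes. Ultrafiltration concentrates these, and many pass a 0.22 μm filter, so an rRNA-rich peak is neither pure RNA nor necessarily non-vesicular.

The column matters more. E. coli lysates leave endotoxin that PBS equilibration does not clear. It leaches as large aggregates in the high-molecular-weight region, is retained by the concentrator and passes the sterile filter. Roughly 0.1 to 1 ng/ml can mature these cells, and such carryover is very plausible here. It would raise MHC II and CD80 with dose, spare viability and could release modest IL-1β without separate priming. Neither fresh PBS nor poly(I:C) touches the column, so neither would reveal it.

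The result would therefore show only that something in the preparation activates dendritic cells, with endotoxin a leading candidate. The fraction should be remade on a new, endotoxin-free column and flow path, assayed for endotoxin and compared with identically processed PBS. Activity that persists in TLR4-deficient cells but disappears after verified RNase digestion without detergent would support sensing that depends on non-vesicular RNA.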